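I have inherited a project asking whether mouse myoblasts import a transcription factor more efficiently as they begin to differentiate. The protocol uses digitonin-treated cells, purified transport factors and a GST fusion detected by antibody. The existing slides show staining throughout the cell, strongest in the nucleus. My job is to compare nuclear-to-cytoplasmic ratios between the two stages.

That outer staining could be fusion protein stuck to leftover cytoplasm, depressing each stage's ratio differently. I'll put 0.01% Triton X-100 in the reaction. My instinct says detergent means leaks, but so little can reduce sticking while sparing import. BSA is my slightly weaker fallback, at 1% rather than my habitual 0.1%.

This is unproven in myoblasts, so I'll compare both against no additive. At each stage, incubated nuclei must exclude cargo-sized dextran and anti-PARP without further permeabilization, with 0.25% Triton as my positive control.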